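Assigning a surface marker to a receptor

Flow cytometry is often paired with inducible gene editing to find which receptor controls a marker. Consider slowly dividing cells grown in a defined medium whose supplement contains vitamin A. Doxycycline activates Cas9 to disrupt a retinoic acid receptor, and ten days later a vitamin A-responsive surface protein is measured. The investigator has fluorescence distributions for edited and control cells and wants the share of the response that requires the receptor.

A direct comparison can understate that share. The medium induced the marker before editing, and expression may persist long after the receptor has gone. Extending the culture does not guarantee its disappearance.

The remedy is to edit while the marker is off. First establish that vitamin A-free medium lowers the marker, that the cells stay healthy, and that resupply restores it. Deplete both receptor-guide and control-guide cultures, add doxycycline, and verify receptor loss. Only then return vitamin A to half of each culture, which restores the control signal and challenges edited cells to respond afresh.

For each population, induction is the fluorescence of resupplied cells minus that of cells left depleted. Dependence equals 1 − (edited induction / control induction). Inspect bright and dim cells separately, remembering that responders may have escaped editing.

Support for this design is limited and comes from tissue staining, so adjust the timings until depleted cells are dim and resupplied controls match continuously supplemented ones. The result describes induction, and maintenance may have other requirements.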